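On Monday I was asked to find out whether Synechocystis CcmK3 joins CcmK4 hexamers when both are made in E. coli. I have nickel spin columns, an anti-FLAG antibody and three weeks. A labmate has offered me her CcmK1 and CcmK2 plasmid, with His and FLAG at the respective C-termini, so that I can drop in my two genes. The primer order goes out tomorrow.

First I must design the primers to put His at CcmK4's N-terminus, keeping FLAG at CcmK3's C-terminus. Her layout suits her pair, but CcmK4 tagged at its C-terminus seems to get proteolysed, and matching tag ends give weaker partner bands. I could miss real association by copying it. I will also co-express His-tagged and FLAG-tagged CcmK4 to see efficient mixing, expecting my CcmK3 band to be clear but weaker. Before reading the blot, I will check for intact bait. If I move to other paralogs, I will screen all four arrangements afresh.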